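Seeing normal eye pressure just after surgery, you might declare a rat's sham suture harmless. You could be wrong. A loop that merely lies flat can raise pressure weeks later, probably as it tightens, so the controls develop some of the glaucoma intended for the treated animals.

You might also dismiss an antiviral coating that performs no better than uncoated steel. But steel left wet for a day can itself greatly reduce the recovery of certain viruses, leaving little for the coating to improve on. Both mistakes come from never asking what the control does alone.

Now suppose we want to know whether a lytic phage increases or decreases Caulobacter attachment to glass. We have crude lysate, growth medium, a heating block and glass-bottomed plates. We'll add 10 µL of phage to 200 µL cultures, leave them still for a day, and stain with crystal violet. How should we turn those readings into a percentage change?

A percentage needs a starting point, and the temptation is to choose whatever most resembles the treatment. Yet the closer the imitation, the more activity it may retain, and the further it can displace our zero. Here we'd reach for heated lysate, our version of the flat suture or bare steel. If it encouraged attachment, we would miss stimulation. And because our question runs both ways, we could also announce removal that never occurred.

Heat-inactivated stock can promote biofilm in Shewanella, although nobody knows how, and experience elsewhere is mixed. For Caulobacter we must check.

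So set up three groups, receiving 10 µL of live lysate, equally diluted heated lysate, or plain medium. After blank correction, calculate 100 × (live − medium) / medium. Then do that calculation for heated lysate, and present it as a second treatment.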